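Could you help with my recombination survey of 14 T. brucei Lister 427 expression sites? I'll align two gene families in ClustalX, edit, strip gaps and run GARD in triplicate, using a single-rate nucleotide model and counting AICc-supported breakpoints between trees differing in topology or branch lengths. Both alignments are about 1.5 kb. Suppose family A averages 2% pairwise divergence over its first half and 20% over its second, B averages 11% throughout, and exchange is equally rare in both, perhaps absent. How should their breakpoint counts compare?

Each processing step can do something besides its intended job. ClustalX and manual editing can misplace residues, creating short patches of false phylogenetic signal. At 20% divergence this is possible around indels, but it should be limited after careful editing. Stripping gaps removes doubtful columns and shifts coordinates, yet leaves the contrast between the two halves of family A intact.

The more consequential step is the single-rate model. It assumes that all sites within a segment evolve at the same rate, while GARD allows each segment its own tree and branch lengths. Inserting a breakpoint therefore does a second job, providing the only way to accommodate a regional change in rate. In family A, a typical pair differs at about 15 of the first 750 sites and 150 of the second 750. Two trees with identical topology and roughly tenfold different lengths will fit this much better than one.

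That improvement must overcome the AICc penalty. An extra tree for 14 sequences adds 25 branch lengths, costing roughly 50 to 55 units. A tenfold contrast across hundreds of variable sites should improve the score by hundreds of units. Family B has the same mean divergence but no comparable contrast to exploit.

The counting rule then accepts this split as recombination, because differences in branch length qualify. Triplicate runs will reproduce it, since they test only the consistency of the search.

Family A should therefore give more breakpoints, most likely at least one strongly supported near the midpoint, while B gives none or few, even if neither has ever recombined. The excess would reflect rate variation and would not demonstrate more exchange. The analysis should allow among-site rate variation and count only breakpoints with significant topological conflict, checked with Kishino–Hasegawa or Shimodaira–Hasegawa tests and well-supported conflicting clades. Simulating A without recombination, using its two regional rates, would show how many false breakpoints remain.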